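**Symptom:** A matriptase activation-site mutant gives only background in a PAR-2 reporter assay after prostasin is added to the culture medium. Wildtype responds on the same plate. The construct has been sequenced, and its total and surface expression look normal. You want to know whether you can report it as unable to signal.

**Likely cause:** Soluble prostasin can miss functional, zymogen-locked matriptase. Neither wildtype controls nor expression checks expose this failure.

**Remedy:** Omit the protein and cotransfect active, full-length, membrane-anchored prostasin, using equal plasmid masses of prostasin, matriptase, HAI-1 and PAR-2. Normalize to wells with the same prostasin but no matriptase. Include R614Q, which should now approach wildtype, and catalytically dead S805A, which should remain at background. If R614Q fails, fix the assay first. The evidence comes from R614Q alone, so retest each mutant before claiming that it needs cleavage.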